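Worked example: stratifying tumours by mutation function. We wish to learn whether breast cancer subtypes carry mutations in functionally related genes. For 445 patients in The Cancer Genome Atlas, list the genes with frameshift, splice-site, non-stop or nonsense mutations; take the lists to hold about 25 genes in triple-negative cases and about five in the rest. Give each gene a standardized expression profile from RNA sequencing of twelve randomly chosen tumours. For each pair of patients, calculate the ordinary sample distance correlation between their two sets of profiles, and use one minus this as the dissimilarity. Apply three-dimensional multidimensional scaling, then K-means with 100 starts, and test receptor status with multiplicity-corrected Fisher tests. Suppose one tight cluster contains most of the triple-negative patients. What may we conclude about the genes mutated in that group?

The obvious reading is that triple-negative tumours carry mutations in genes with related expression patterns, and hence perhaps related functions.

However, each distance correlation treats the twelve tumours as observations and a patient's genes as dimensions. The ordinary sample statistic is biased upward with so few observations, and approaches one as the dimensions increase, even for independent data. Two lists of 25 unrelated genes will therefore look more alike than two lists of five. Patients with long lists will have small mutual dissimilarities and gather in a tight cluster, and here those patients are the triple-negative ones. Standardizing profiles does not remove this bias, and repeated K-means starts and corrected Fisher tests would only confirm the resulting grouping.

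To test function, use bias-corrected distance correlation with many more tumours, and compare the clustering with that from random gene lists preserving each patient's list length.

As it stands, we cannot conclude that the mutated genes are functionally related, because the difference in mutation count is enough to produce this cluster.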